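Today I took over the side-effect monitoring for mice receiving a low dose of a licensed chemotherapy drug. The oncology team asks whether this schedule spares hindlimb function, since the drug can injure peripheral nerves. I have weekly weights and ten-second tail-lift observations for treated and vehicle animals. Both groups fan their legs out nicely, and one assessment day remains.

Ten seconds should catch a badly affected mouse, but at this dose I am looking for something subtle. Such an animal might fan its legs for a minute or two and lose the posture only slowly, whereas an unaffected one usually keeps it for six. I can't call the test negative yet.

I will request a welfare amendment to video a single six-minute hang per mouse on the last day, with no rests and with immediate release for distress. Working from coded files and fixed landmarks, I will average the angle between the hind legs during minutes 1–2 and 4–5. The deciding comparison is each mouse's later average, treated against vehicle. The drop between windows will show whether closure is progressive.

I don't know that timing from one genetic model applies to drug injury, so I will chart all six minutes and check that vehicle mice stay open. I also want rotarod and nerve conduction data, because narrowing could reflect general weakness, and normal posture could coexist with nerve injury.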